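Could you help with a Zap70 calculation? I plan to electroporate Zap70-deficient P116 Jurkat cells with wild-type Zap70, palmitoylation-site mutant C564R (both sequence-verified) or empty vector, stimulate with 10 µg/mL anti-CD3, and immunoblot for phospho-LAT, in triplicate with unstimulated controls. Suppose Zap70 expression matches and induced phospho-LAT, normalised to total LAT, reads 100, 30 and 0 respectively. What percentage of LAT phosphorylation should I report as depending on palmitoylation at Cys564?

The arithmetic is (100 − 30)/(100 − 0), a 70% reduction. Empty vector shows that the induced signal needs Zap70, and matched expression rules out simply having less mutant protein. To assign that 70% to palmitoylation, though, losing the lipid must be the only important consequence of the mutation.

That is doubtful for C564R. Cys564 lies in the C-terminal lobe of the kinase domain, and you are replacing a small, fairly hydrophobic residue with a large, positively charged one. This could disturb local packing, regulation or substrate engagement without changing the amount of protein on a blot. A roughly threefold loss of function is well within what such a substitution can cause, so arginine itself could explain the whole defect. It could even conceal an increase in signalling caused by losing the lipid. Your three constructs cannot separate these possibilities.

I would add C564A and C564S at matched expression and confirm loss of acylation by acyl-biotin exchange or click labelling, with wild type as the positive control. If either lacks palmitoylation but phosphorylates LAT at or above the wild-type level, the modification is dispensable and the defect comes from arginine. If all three fall to about 30 while retaining kinase activity in vitro and recruitment to the receptor, a role for palmitoylation becomes much more credible, although loss of the thiol itself remains an alternative. A palmitoylation inhibitor would not settle this, because LAT and Lck also need palmitoylation.

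You should not report any percentage as palmitoylation-dependent from this experiment. Report that “C564R reduced anti-CD3-induced LAT phosphorylation by 70% relative to wild-type Zap70 at matched expression.” The contribution of palmitoylation could be zero, and judging it requires the conservative mutants.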